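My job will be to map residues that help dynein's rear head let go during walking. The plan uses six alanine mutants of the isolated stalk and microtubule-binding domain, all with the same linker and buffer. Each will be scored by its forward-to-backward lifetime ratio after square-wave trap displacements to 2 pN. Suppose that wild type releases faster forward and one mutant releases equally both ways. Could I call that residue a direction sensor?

Every score in this screen follows the same sharp jolt. Sharing it makes the comparison look controlled, but if a way of applying stress creates a behaviour, variants can differ simply in their susceptibility to that treatment.

My wild-type reference is the trouble. This fragment lets go faster forward after trap jumps, yet holds about equally both ways under gradual loading. The brief spike in loading rate may change how it unbinds, though the cause isn't established. A mutant with a flat ratio might merely have lost its response to being jerked. I would be giving a residue a role in walking on the strength of a difference that the assay may have introduced. I can't predict how any of the mutants will behave when pulled slowly.

Equal plateau forces don't rule out an effect of loading history, so I need an asymmetry that survives slow ramps before I map it. I'll test wild type and the mutant with a fixed trap and stage sweeps at 5–6 pN/s, keep attachments that start unloaded, and compare forward and backward rupture forces with a Kolmogorov–Smirnov test. The complete motor domain without nucleotide will be my positive control, since it should hold about 1 pN more backward. If both fragments are symmetric, I'll report only that the mutation changes a protocol-dependent response. To pursue direction sensing, I'll put it into the complete motor domain and repeat the ramps there.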